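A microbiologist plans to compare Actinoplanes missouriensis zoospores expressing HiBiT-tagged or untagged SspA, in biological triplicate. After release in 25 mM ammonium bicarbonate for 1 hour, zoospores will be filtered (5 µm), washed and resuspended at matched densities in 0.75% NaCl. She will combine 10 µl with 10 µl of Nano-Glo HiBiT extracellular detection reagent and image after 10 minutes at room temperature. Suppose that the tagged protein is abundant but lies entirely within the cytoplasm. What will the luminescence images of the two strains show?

Your result depends on whether the two halves of the luciferase can meet. HiBiT gives no light alone and needs LgBiT, a protein of about 18 kDa supplied in the reagent. The furimazine substrate can enter cells, but that achieves nothing while LgBiT remains outside.

The extracellular assay was developed for live mammalian cells, and it relies on an intact plasma membrane excluding LgBiT, so it is fair to ask whether the reagent could lyse your zoospores. It is formulated to leave even wall-less animal cells intact, and your zoospores have both a protein-impermeable membrane and a peptidoglycan wall that resists osmotic swelling. They normally swim out into dilute water, so 25 mM ammonium bicarbonate is mild, and 0.75% saline, at roughly 240 mOsm, mixed equally with a physiological buffer gives them no reason to burst. For the population to light up, a large share would have to become permeable to a protein within ten minutes, and nothing here should cause that.

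A smaller concern is that the assay is sensitive and your protein is abundant, so a few cells damaged during handling could be visible. However, washing removes most protein released earlier, and imaging separates individual cells. Such damage would give an occasional bright spot or faint haze, although it could matter more in a bulk luminometer reading.

You should therefore see both strains essentially dark, with the tagged zoospores indistinguishable from the untagged ones apart from perhaps a rare damaged cell. Because absent protein would look the same, take a matched aliquot of each strain, disrupt it thoroughly, for example by bead beating, and add reagent. Only the tagged lysate should glow strongly, confirming that the tag was present but inaccessible in the intact zoospores.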